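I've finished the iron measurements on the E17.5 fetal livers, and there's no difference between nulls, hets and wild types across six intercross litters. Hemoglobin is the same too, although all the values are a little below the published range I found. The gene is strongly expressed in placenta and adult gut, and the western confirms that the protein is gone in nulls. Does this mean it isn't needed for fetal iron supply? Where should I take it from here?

Not yet. It suggests the fetus doesn't need its own copy when iron is plentiful, but your dams are all hets. If they absorb less iron, the whole litter could be short, and littermate comparisons would miss it. Your slightly low values could reflect that, or just strain, staging and assay.

Standard chow, often 200 ppm iron or more, could also leave enough spare transport capacity to hide a contribution. Compensation by another protein is the third possibility.

I'd proceed in this order:

1. Run wild-type × wild-type matings alongside new intercrosses, using colony breeders matched for age and parity. Compare the two wild-type fetal groups, with the dam as the replicate. Close agreement with a narrow confidence interval means littermates suffice. If they differ, check staging and litter size, and report both baselines.

2. Check what your data exclude. Calculate the confidence interval for the genotype difference with litter in the model, using both iron concentration and total liver iron. If you saved placentas and carcasses, measure those too.

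3. Look at adult hets and, if viable, nulls. Liver and spleen nonheme iron, transferrin saturation and a blood count in six to eight per sex and genotype are the quickest screen for a gut role.

4. Restrict maternal iron. Feed females for both crosses a purified diet with roughly 5 to 10 ppm iron from two weeks before mating, alongside a matched diet with about 50 ppm. Pilot a few dams to get depleted stores without losing pregnancies, then aim for about eight litters per diet and cross. Nulls falling behind their littermates only on low iron would indicate a placental or fetal role.

5. Test the mother. Cross null females to wild-type males and compare with the reciprocal cross. Every fetus is het, so a difference points to maternal genotype, provided the gene isn't imprinted.

6. Look for compensation by measuring close paralogs, transferrin receptor 1, ferroportin and ferritin in placenta. Trim off the decidua, which is maternal, and freeze placentas from every litter.

If these are negative, a short maternal iron-58 pulse can reveal slower transfer that accumulated stores conceal. If that's normal too, I'd report the gene as dispensable under the conditions tested and move on.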